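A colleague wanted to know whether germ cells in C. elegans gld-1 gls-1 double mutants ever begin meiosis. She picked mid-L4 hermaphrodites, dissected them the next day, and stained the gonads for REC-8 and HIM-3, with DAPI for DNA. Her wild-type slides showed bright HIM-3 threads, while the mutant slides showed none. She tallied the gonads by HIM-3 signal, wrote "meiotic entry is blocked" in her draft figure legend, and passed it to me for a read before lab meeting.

A gonad stains for HIM-3 when its cells have entered meiosis and also contain detectable amounts of that axis protein. A blank gonad can fail either condition. In gld-1 gls-1, germ cells enter meiosis but HIM-3 is undetectable, so her tally can turn entry in every gonad into an apparent total block. The missing RNA regulators might control HIM-3 expression, although the cause is unknown.

I would hold the legend and rescore as follows.

1. Dissect about 24 hours after mid-L4 and stain with anti-phospho-SUN-1 (pSUN-1), anti-REC-8 and DAPI. Changing the meiotic marker matters most. The antibody must be phospho-specific, since premeiotic cells also contain SUN-1.

2. Work from the distal tip, looking for a boundary where nucleoplasmic REC-8 falls sharply and nuclei become crescent-shaped. Some REC-8 will remain on meiotic chromosomes.

3. Call the gonad positive if nuclei past that boundary have pSUN-1 at the envelope, whatever HIM-3 shows. Isolated stained nuclei may be dividing and are insufficient. Pachytene and gametes are not required, because cells can start meiosis and abandon it.

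4. Call it negative if REC-8 stays nucleoplasmic throughout, with neither meiotic morphology nor meiotic marker staining. If REC-8 and morphology indicate entry but the marker is missing, try an independent marker before deciding.

5. Include wild type to check the antibodies, GLH-2 staining to check penetration in the mutant, and gld-3 nos-3 as a negative control. Avoid gld-2 gld-1, which often shows some entry.

6. Report the positive fraction and the markers used for each genotype.

Her bright wild-type slides show that the antibody works, but cannot show that the mutant makes its target. Agreement among independent readouts settles the call. Because the evidence for HIM-3 failure rests on one allele combination, she should look for that agreement in her own strain. Even then, the legend can claim only entry, leaving axis assembly and completion open.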